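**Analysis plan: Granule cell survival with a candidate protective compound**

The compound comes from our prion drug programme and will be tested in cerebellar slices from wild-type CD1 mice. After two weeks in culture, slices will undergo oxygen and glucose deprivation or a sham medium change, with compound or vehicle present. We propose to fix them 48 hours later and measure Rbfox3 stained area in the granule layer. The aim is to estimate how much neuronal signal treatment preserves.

We will retain the 48-hour endpoint. Comparisons need to wait until days 140–168 when wild-type slices are injured by RML infection, because prions accumulate over months and neuron loss follows well after their plateau. Here the injury is oxygen and glucose deprivation, which kills neurons within hours to days and involves no accumulation phase.

We will average three fields per slice and verify that deprived vehicle slices have lost signal relative to shams. We will then report the difference between compound and vehicle with a confidence interval, accounting for the donor animal.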